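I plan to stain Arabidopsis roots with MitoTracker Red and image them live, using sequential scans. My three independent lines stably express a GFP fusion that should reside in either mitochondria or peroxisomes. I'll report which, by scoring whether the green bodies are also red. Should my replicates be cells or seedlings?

Best answer: You are putting a probe on working organelles, and probes can alter what they reveal. In yeast, for instance, a tagged tracer fragment can erase a mutation's effect on prion aggregate size. MitoTracker Red can likewise make Arabidopsis mitochondria look longer than protein markers do, which is why native length needs unstained reporter plants.

To mislead you, though, that change would have to enter your score, and you are scoring only identity. An elongated mitochondrion is still a mitochondrion.

Go ahead with your usual staining. Treat seedlings as replicates, since cells in one root aren't independent. Score several cells per seedling, calculate each seedling's fraction of green bodies that are red, and report the three lines separately.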